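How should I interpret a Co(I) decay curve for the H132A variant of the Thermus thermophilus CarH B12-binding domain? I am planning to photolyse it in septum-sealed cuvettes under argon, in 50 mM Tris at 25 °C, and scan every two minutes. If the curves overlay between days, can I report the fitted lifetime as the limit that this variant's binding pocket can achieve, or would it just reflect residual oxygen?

Neither conclusion would follow, because there is another contributor: your buffer. Both H132A and the wild-type domain lose Co(I) to Co(II) more quickly in Tris than in phosphate under anaerobic conditions. For scale, the wild type takes about an hour to convert completely in Tris at room temperature. Curves that overlay would show only that your variant behaves consistently in that solution, and they would undersell how long it can hold Co(I).

You can switch straight away, as the effect is known for this very variant. Desalt or dialyse thoroughly into phosphate before photolysis. One sensible, if unoptimised, choice is 50 mM sodium phosphate plus 100 mM NaCl, pH 7.5. Keep your argon handling just as strict, then monitor the fall at 388 nm and the rise at 475 nm. Leave extra instrument time, since Co(I) will go more slowly but will still go.

Publish the result as the lifetime of H132A in that phosphate buffer, giving concentration, pH and temperature, and run any wild-type reference in the same solution.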